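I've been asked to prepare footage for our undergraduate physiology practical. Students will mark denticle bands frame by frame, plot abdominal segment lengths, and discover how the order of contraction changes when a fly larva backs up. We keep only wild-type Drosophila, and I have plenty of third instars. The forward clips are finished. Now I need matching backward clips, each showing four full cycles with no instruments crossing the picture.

Four consecutive backward cycles is more than these larvae will usually volunteer. They tend to stop after one or two, and repeated prodding would put a probe in the shot. Instead, I'll fasten a single strand teased from dental floss around the thorax, snug enough to indent but not cut, trim the ends, and film with it still attached. The persistent constriction evokes 3–10 backward waves at a time and leaves the abdomen visible. I'll work out the tension on spare animals, choose straight runs, and tell the students how the behavior was induced.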